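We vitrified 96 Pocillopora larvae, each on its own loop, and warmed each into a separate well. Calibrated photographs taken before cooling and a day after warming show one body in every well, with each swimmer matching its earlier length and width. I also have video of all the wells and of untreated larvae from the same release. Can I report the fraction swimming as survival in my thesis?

Yes, the ordinary fraction is right here. Swimmer counts become misleading when vitrified larvae break into smaller swimming pieces and each piece is scored as a whole animal. Your wells each received one larva and still hold one body, and the swimmers have kept their dimensions, so each represents one original larva.

Use the videos to count wells containing a normally shaped larva that swims forward. Divide by 96 and multiply by 100. Present this as survival at 24 hours, with a binomial confidence interval and the corresponding value for your untreated group.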